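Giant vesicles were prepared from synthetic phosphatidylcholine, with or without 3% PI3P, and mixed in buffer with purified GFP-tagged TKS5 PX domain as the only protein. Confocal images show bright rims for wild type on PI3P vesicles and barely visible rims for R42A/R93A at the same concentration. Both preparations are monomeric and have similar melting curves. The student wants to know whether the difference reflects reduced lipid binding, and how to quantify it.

Begin with the possible sources of fluorescence at a membrane:

Rim signal = background + lipid-mediated binding + partner-dependent binding.

In cells, a mutation can lower both binding terms. For TKS5, R42A removes detectable lipid binding with little effect on endosomal recruitment, whereas R93A largely spares lipid binding but removes MT1-MMP association and recruitment. A diffuse double mutant in cells therefore calls for single mutants and partner association tests.

Here, the PX domain is the only protein in the chamber. The partner term is zero, so the ordinary reading holds: the mutant binds the lipid less well. The melting curves also argue against gross misfolding.

Measure mean rim intensity at each vesicle's equator with identical microscope settings. For each protein, subtract the signal on vesicles lacking PI3P to remove background and nonspecific adsorption:

S = I(with PI3P) − I(without PI3P).

The fractional loss of binding is then 1 − S(mutant)/S(wild type). Calculate it for independent vesicle preparations, and report the mean and spread as the loss of PI3P-dependent binding at this protein concentration.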